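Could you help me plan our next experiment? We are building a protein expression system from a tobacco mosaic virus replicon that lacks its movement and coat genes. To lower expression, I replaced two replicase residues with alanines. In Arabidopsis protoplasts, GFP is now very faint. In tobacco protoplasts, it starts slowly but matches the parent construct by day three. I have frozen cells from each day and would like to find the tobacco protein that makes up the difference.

That slow start followed by full recovery could mean wildtype RNA has taken over. Copying errors can restore the residues, and revertants multiply without leaving their cell, so GFP may overstate your mutant's ability.

Before hunting for proteins, DNase-treat RNA from each day's cells and your input transcript. Amplify across both codons by RT-PCR, including a control without reverse transcriptase, and inspect the sequencing traces. Growing wildtype peaks mean the substitutions are costly in tobacco too. In that case, disregard GFP as a measure of mutant fitness, and repeat from a newly verified clone, since contamination looks identical.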